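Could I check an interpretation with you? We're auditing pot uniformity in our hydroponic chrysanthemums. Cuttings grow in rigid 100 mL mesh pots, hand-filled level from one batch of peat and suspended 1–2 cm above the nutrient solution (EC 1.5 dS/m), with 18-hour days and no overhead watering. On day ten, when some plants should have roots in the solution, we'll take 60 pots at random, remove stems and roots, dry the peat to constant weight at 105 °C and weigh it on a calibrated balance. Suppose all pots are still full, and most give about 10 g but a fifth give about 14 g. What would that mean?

Those weights correspond to dry bulk densities of 0.10 and 0.14 g per mL, both plausible for peat. The question is whether ten days of growing could create a 4 g difference between pots that started alike.

Fertilizer salts deserve a look, because roots reaching the solution might wick liquid into some pots, and evaporation would leave solids that survive the oven. But solution at 1.5 dS/m holds roughly 1 g of salts per litre. Adding 4 g would require about four litres to evaporate from a single 100 mL pot, delivered across an air gap by a few young roots within days. That is far beyond a credible rate, and water transpired by the plant does not deposit its salts in the peat. Those pots might well be wetter, but drying to constant weight removes that difference.

Roots missed during cleaning cannot supply the mass either. A ten-day chrysanthemum cutting should have well under a gram of dry roots altogether, and you would be leaving only fragments. Nor is it likely that the lighter pots have lost material. Peat decomposes much too slowly to shed nearly 30% in ten days, there is no overhead watering to wash it through the mesh, and all the pots are still full.

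That leaves what went in at the start. Peat is very compressible, so filling level fixes the volume while allowing quite different masses. A firmer press, or a scoop from a denser part of the same batch, could readily put 40% more into a rigid pot. Two distinct groups would fit two filling habits, although the weights alone cannot identify who or what differed.

Your result would mean that about a fifth of the pots were filled more densely than the rest. I would be very confident reporting it as real nonuniformity at filling, and would run the audit as you have planned it.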